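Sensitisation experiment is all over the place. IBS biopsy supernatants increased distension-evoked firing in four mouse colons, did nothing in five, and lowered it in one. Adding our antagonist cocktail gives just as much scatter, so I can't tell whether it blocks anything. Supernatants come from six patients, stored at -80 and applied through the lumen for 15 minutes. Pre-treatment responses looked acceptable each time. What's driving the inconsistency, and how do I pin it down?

Differences between patients are the likeliest driver, since only some IBS supernatants sensitise afferents, and ten colons across six donors can't separate that from prep variation. First, replot the results by patient, IBS subtype, thaw count and date.

If responses cluster by patient, the variation is probably biological. Confirm it by testing the strongest and weakest samples in three or four colons each, normalised to biopsy weight.

If the same sample gives different answers, suspect delivery. Fifteen minutes across an intact mucosa is marginal, and tubing dead space can consume much of a small sample. Check the transit with dye, prime the line and try 30 to 60 minutes. If that fails, apply it directly to receptive fields in a flat-sheet prep.

If activity falls with thaw count, suspect degradation and switch to single-use aliquots thawed on ice. The lone decrease could simply be rundown, so require three baselines within about 10% and interleave medium-only and healthy donor controls. Finish each run with inflammatory soup, since a good baseline doesn't prove a colon can sensitise.

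Pause the antagonists until you have a reproducible effect. Then pool the active supernatants and compare cocktail with vehicle in separate, randomised colons, including a cocktail-only control. Conclusions from that pool apply only to those samples, and for claims about IBS generally, your n is patients.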